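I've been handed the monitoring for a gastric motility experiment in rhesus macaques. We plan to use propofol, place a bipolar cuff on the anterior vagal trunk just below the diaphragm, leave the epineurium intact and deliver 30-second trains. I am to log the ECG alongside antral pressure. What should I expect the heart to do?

An unopened nerve is going into a cuff, so I should ask what else goes in with it. Stimulation recruits any pathway bundled with the target, and a passenger with the opposite action can reverse a response.

In this species' neck, the sympathetic trunk can adjoin or merge with the vagus. Cuffing both can cause tachycardia, which is why they need separating there.

But that requires the trunk to be at the electrode. Ours will sit on the abdominal esophagus, while the sympathetic chain lies back beside the spine and the cardiac branches of both nerves have left much higher up. There is no cervical trunk here to enclose.

I expect little direct effect on heart rate, though reflex changes are possible. We can keep the epineurium intact, place the cuff normally and record as planned.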